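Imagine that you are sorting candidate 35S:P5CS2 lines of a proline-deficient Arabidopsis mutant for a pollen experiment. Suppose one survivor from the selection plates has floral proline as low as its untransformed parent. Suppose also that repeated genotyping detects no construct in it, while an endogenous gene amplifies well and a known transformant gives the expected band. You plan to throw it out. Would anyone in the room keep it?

Low floral proline, taken alone, does not make a 35S:P5CS2 line useless. Real transformants in Col-0, homozygous for p5cs1 and heterozygous for p5cs2, have low inflorescence proline on plain water. You would keep those and give them 100 mM NaCl twice a week once flowering began, with wild type and untransformed mutants treated alongside. Their floral proline would come up to roughly the unstressed wild-type value, although their pollen would not be rescued.

But look at the genotyping in our example. The endogenous gene tells you that the DNA can be amplified. The known transformant tells you that the construct assay works. And this candidate has no construct. It is a selection escape, a seedling that got through the plates without being transformed.

Its low proline is therefore just the phenotype of the parent mutant. No change of watering can make it a test of a transgene that it does not carry. So throw it out, and give its place to a confirmed transformant.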